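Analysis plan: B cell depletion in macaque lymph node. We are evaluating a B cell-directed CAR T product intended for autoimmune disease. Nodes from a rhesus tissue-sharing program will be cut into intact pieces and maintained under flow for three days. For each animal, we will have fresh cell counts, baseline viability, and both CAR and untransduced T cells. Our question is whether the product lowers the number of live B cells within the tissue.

Pieces will be perfused in 0.5% agarose, because conventional collagen sponges allow lymphocyte washout and reduce viability, and both losses could obscure killing. T cells will enter the circulating medium at 24 hours, with the gel left in place. Although pore size predicts exclusion, we expect sparse entry and measurable depletion 48 hours later. The endpoint is live B cells after CAR treatment divided by live B cells in the same animal's untransduced control. Support for this mount is thin and comes from human tissue, so a macaque pilot will first compare retention and viability against sponges.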